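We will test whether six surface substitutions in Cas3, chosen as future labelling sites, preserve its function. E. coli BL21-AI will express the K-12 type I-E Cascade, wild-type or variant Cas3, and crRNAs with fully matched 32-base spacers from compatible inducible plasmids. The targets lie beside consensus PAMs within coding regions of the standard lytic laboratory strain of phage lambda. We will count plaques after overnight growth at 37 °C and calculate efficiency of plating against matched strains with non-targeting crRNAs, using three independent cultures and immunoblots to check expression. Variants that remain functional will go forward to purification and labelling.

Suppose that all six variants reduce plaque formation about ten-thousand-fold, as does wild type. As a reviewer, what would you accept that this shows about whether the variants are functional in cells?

A ten-thousand-fold fall in plaques supports Cas3 function provided the protection depends on the Cas3 being tested, so what matters is whether an incoming lambda genome could fail to make a plaque for some other reason.

It could in principle become a silent prophage, but a lytic strain removes that possibility. Poor adsorption, host restriction or the burden of expressing several proteins could also reduce plating, but these would act equally on the matched strains with non-targeting crRNAs. Nor should a host copy of Cas3 be covering for a dead variant, since BL21-AI lacks its own cas genes.

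The more serious alternative is that Cascade binds the phage DNA and silences it without any destruction. Binding alone can repress transcription strongly at a promoter. These targets lie within coding regions, however, where obstruction is generally weaker, and Cascade would have to keep it up against a rapidly multiplying genome. I would expect at most modest protection that way, and consider it an unlikely explanation for four orders of magnitude. Cascade does not cut the DNA itself, so the natural reading is that each variant is recruited and goes on to unwind and degrade the target.

The few plaques that do appear may well come from phage with altered PAMs or protospacers. If so, their frequency sets a floor on the assay, and with Cas3 expressed from a plasmid, a somewhat slower enzyme could reach the same floor as wild type. That would undermine a claim of identical activity, but the authors ask only whether function is retained. Likewise, whether an attached label is tolerated is a question for the labelled proteins at the next stage.

With three independent cultures and expression confirmed, I would accept with good confidence that all six variants are functional for interference in cells under these expression conditions. They should go forward to purification and labelling as proposed.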